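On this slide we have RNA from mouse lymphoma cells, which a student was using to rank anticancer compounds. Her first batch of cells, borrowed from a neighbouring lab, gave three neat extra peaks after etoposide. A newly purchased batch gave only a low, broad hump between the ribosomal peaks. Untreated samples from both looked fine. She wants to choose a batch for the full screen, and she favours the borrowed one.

Before choosing, she should test both batches for Mycoplasma by PCR. That ugly hump is what chemotherapy typically produces in clean cells. Infection can turn it into a few neat peaks while leaving untreated RNA intact, so picking the prettier trace could mean picking the contaminated culture. We don't know how widely this happens, and apoptosis can give sharp peaks too. If a batch is positive, she should replace it, or cure and retest it, and then repeat the treatment. Neat peaks deserve a mechanistic explanation only when uninfected cells produce them.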